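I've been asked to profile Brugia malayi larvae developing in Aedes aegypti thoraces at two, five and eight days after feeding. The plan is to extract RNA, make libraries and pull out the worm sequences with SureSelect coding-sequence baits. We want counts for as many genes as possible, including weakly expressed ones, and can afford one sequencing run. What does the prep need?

Baits alone won't be enough. Capture from total RNA carries abundant rRNA along, so I'd need roughly two to six times more sequencing for the coding counts I'd get by selecting poly(A) RNA first. Selection is therefore my default.

Since results differ between labs, I'll shallowly sequence captures of my lowest-burden sample prepared both ways. I'll map to mosquito and worm together, keep multimappers so the rRNA stays visible, and leave rRNA-overlapping genes out of coding counts. If total RNA gives enough coding reads within one run, it can stay. If rRNA crowds them out and selection does better, I'll select every sample.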